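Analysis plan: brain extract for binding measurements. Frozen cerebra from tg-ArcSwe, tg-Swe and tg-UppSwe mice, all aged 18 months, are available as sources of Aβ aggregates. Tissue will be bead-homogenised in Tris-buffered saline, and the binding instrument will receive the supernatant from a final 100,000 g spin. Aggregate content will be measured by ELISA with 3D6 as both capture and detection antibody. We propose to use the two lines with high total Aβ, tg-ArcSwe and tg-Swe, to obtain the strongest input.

The proposed lines are appropriate. Choosing by total Aβ misleads among these mice when the working material is a 16,000 g supernatant, where the low-burden tg-UppSwe line gives the most 3D6-3D6 signal. Our material will have passed through 100,000 g. In that fraction, tg-ArcSwe and tg-Swe both give more signal than tg-UppSwe, so the usual choice stands.

We will proceed as follows.

1. Several cerebra from each of the two selected lines will be weighed and processed individually. Wild-type cerebrum will be handled alongside them to provide the blank.
2. Each will be bead-homogenised at 1:5 tissue to Tris-buffered saline and centrifuged for one hour at 16,000 g and 4 °C.
3. The supernatant will be respun cold at 100,000 g, with the same rotor, tubes and run time for every sample. We will collect the final supernatant without disturbing the pellet.
4. Each final supernatant will be assayed in a dilution series by 3D6-3D6 ELISA. We will subtract the wild-type blank, use readings within the working range, and correct for dilution.
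5. Yield will be expressed per unit of starting tissue, with the animal as the unit of replication. Replicate wells will be averaged within each animal.
6. The two lines will be compared on that yield. A difference within animal-to-animal scatter will count as a tie, to be settled by tissue supply and by which peptide better suits the binding question.

The report will state the age, buffer, homogenisation, antibody pair and both spins, and will describe the input as aggregates remaining soluble at 100,000 g. There is no need to spend tg-UppSwe tissue on this selection, because its advantage lies in a fraction that the instrument will never receive. We will prepare the binding stock from tg-ArcSwe or tg-Swe, taking the higher-yielding line if they clearly differ.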